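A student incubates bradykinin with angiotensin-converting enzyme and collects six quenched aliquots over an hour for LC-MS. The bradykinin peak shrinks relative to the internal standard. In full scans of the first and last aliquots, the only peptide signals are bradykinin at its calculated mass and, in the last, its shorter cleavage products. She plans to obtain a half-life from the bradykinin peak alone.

**1. When would following a single form of a peptide exaggerate cleavage?**

This happens when some of the peptide oxidizes during incubation, typically at methionine. It gains 16 Da per oxygen and disappears from the monitored ions while remaining full length. The oxidized areas must then be added to the unmodified area, since a tube without enzyme may not oxidize to the same extent.

**2. Does anything need adding here?**

No. Her scans show full-length bradykinin only at its calculated mass, even at the end of the reaction with enzyme present. There is no oxidized pool to count, and the shorter products confirm that cleavage is occurring. Her plan is sound.

**3. How should she obtain the half-life?**

She divides each bradykinin area by its internal standard area to get R(t), and expresses the amount remaining as 100 × R(t)/R(0). If the decline is first order, she fits R(t) = R(0) × exp(−kt). She reports ln(2)/k as the half-life, together with the enzyme concentration and assay conditions.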